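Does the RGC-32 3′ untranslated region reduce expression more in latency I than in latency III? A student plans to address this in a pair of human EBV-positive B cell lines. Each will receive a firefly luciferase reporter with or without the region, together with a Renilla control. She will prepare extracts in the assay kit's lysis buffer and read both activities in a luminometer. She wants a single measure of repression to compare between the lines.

Each background-subtracted light reading is proportional to the amount of active luciferase in the well. That amount reflects expression per transfected cell, the number of such cells and the share of extract assayed. The last two factors are common to both enzymes, so they cancel in R = firefly/Renilla.

Promoter activity can still differ between lines. Dividing again within each line removes that difference, giving Q = R with the region / R without it. The fractional repression is 1 − Q.

Would lysis distort this measure? It does matter when RGC-32 protein from these cells is measured by western blot, where SDS sample buffer can miss a weak band unless 300 mM NaCl is added. Here, however, the signal is light from luciferase. No term in Q involves dissolving, running or transferring RGC-32 protein, so there is no reason to add salt.

The student should use the kit buffer as supplied and calculate Q from independent transfections. If Q is below one and consistently lower in the latency I line, she should conclude that the region represses expression more strongly there.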